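This method is for using per-cell fluorescence to ask whether pheromone signaling regulates a yeast promoter. In sensitized Saccharomyces cerevisiae (sst2Δ bar1Δ far1Δ, overexpressing the receptor Ste2), alpha-factor raises reporter protein per cell even from the constitutive PGK1 and TDH3 promoters. Expect up to about fourfold for GFP after five hours and threefold for a surface-displayed protein after twenty. A raw treated-to-untreated ratio can therefore overstate induction or hide repression, and a threefold rise need not reflect any specific regulation.

The boost grows with dose and requires the transcription factor Ste12, so neither property distinguishes it from true induction. It probably arises after transcription, as cells change size and shape (shmooing) and carry more reporter. Another possibility is that shmooing merely accompanies slower reporter dilution or a global rise in expression.

Check for it by running your test strain, a matched constitutive reporter and a reporter-free strain in triplicate, with and without your highest pheromone dose, for your usual time. Record single-cell fluorescence and side scatter by flow cytometry, and subtract treatment-matched autofluorescence. If the constitutive signal stays flat, skip the correction.

If it rises, the first thing to try is dividing each cell's fluorescence by its side scatter (SSC-A), a rough proxy for morphology. With N = fluorescence/SSC-A, the corrected fold change is N(treated)/N(untreated). Include the constitutive reporter at every dose and time, since the boost is not a fixed factor, and see whether its corrected fold change is near one. If it is not, try dividing the test promoter's raw fold change by the control's instead. Report raw and corrected values, and confirm modest induction or repression by measuring reporter mRNA.

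These sizes apply to the sensitized background, and the correction assumes that regulated and constitutive promoters receive a similar boost. With intact FAR1, SST2 or BAR1, native receptor levels, destabilized reporters or bulk readouts, include the inexpensive constitutive control anyway and look at it before correcting anything.

Raw ratios remain appropriate in some cases. The boost is absent in ste12Δ cells that signal through a synthetic LexA-based transcription factor. A rise of several hundredfold far exceeds the boost and shows induction without correction. When protein per cell is what matters, as with displayed antigen, keep the raw value, because the extra protein is real. For claims about a promoter, run a constitutive control by default and correct only when it rises.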